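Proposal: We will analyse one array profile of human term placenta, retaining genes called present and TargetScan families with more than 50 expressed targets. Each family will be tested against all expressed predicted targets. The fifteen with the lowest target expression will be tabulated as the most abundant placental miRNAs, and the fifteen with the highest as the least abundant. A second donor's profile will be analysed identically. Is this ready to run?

Review: Reliance on one donor would be the standard objection, and the second profile goes some way to answering it. My concern is the assumption that an indirect scale works equally well at both ends. A plentiful inhibitor can push its readout down, but once it is too scarce to push, further scarcity adds little. Readings above that level may reflect what was measured more than what was inhibiting it.

The unshifted families probably include many miRNAs already below that point. Meanwhile, raised target sets tend to have longer, GC-poorer 3′UTRs, which may contribute to their position, although causation is unproven. Your second table would thus claim exceptional scarcity for families that may be much like those in the middle. It could even replicate, since the second donor has the same genes. Finding a few miRNAs typical of other tissues in it wouldn't validate the group.

Please revise before running. Within a profile, lowered targets suggest an abundant miRNA, but miRNAs with raised targets are not detectably scarcer than those with unshifted targets. Drop the second table and label both groups "no detected repression". Test only for lowering, with one-sided Wilcoxon and Welch tests on log expression at p < 0.1. Take a similar number of families with the highest ratio of targets below to above the background median, and present those supported by at least two methods as candidates for abundance.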